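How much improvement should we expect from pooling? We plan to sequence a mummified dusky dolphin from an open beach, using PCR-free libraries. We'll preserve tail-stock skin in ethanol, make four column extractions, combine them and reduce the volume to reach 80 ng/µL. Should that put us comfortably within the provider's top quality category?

Every step you describe gathers more of the same exposed material. When molecules have been broken where they lay, collecting additional ones raises the total but leaves them just as short.

Your four extracts will all come from skin that has probably been damaged by sun and weather. You may well reach 80 ng/µL and still fall short on integrity, which concentration does not predict.

A different tissue offers a better chance. Although it yields less than skin, frozen muscle from a mummified dolphin can give more intact DNA. Take a deep block from the back, leave out the ethanol and freeze it at −20 °C. Make it large enough for several extractions, since this is where pooling should help. Even muscle may miss the top category, and laboratories differ on its benefit, so measure the integrity of both tissues by electrophoresis and pool the extracts with the longer DNA.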